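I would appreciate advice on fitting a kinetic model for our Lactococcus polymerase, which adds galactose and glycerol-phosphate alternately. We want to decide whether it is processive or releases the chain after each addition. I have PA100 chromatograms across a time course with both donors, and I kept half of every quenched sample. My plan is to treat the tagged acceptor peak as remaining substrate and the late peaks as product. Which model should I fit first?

Hold off on fitting until you know what that acceptor peak contains. The earlier shift from galactose can offset the later shift from glycerol-phosphate, hiding chains with five or more new repeats in your supposed substrate. A distributive enzyme could then appear to skip short intermediates and leave acceptor untouched, which you would read as processivity.

Take the saved samples, add equal volumes of 2 M sucrose, and run them in time order on 25% polyacrylamide. Include starting acceptor and no-enzyme, no-acceptor and single-donor controls. Verify with short standards that the gel distinguishes early products. Capture tag fluorescence before Alcian blue and silver staining, since the stain may overlook very short chains.

If most acceptor becomes a short ladder that gradually lengthens, start with a distributive model. If long tagged chains appear while authentic acceptor persists and intermediates stay scarce, start with a processive one.

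Use retention to infer length only for intermediate and long chains. The evidence for this overlap is narrow, so find that boundary by injecting your own standards.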